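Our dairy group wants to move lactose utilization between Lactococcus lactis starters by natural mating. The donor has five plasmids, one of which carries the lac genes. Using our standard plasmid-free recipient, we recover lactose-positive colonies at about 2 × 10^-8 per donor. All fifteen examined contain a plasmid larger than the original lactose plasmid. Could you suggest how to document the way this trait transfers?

Such colonies can arise when a poorly mobile plasmid occasionally joins a conjugative one, or when its genes transpose onto one. You see only the products that establish in your recipient, so further sampling there could leave other routes hidden. The evidence for that bias is narrow, comes from enteric bacteria and varies among laboratories. Test whether it applies to your lactococci.

1. Pick three lactose-negative, counterselectable recipients of different lineages. Divide each of four independent donor cultures among them.

2. Test 20–30 colonies from each recipient, drawn from all matings, for lac and all five replicons. Report each strain separately, even if transfer frequencies agree.

3. Compare representative plasmids with the donor's by long reads. Two replicons on one molecule indicate fusion, whereas lac inserted into another plasmid suggests transposition.

4. Electroporate each product into the same plasmid-free strain, then cross it with a standard recipient and the one it came from. If transfer soars, forming the product probably limited your first mating. If none is detected, record the detection limit and test for helper dependence.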